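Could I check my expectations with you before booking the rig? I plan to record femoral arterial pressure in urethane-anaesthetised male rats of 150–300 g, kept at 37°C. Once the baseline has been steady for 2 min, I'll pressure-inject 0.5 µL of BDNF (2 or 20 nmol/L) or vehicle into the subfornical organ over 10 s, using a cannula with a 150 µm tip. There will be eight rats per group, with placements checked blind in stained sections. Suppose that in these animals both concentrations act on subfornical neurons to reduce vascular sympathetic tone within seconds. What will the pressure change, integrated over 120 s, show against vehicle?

If vascular sympathetic tone falls, the resistance vessels relax and arterial pressure should follow within seconds. Urethane generally preserves sympathetic activity well enough to leave tone to withdraw. The baroreflex may blunt the fall, but it is unlikely to cancel a centrally driven response or produce an overshoot that reverses the two-minute integral.

The main thing I would weigh is the injection itself. A volume of 0.5 µL is large for the subfornical organ, being equivalent to a sphere roughly 1 mm across, so it could disturb tissue and move pressure mechanically. However, your vehicle animals receive the same volume at the same rate through the same tip. To mislead you, that disturbance would have to differ systematically between groups or be large enough to swamp the response. Nanomolar BDNF will not appreciably change the solution's physical properties, and I would expect only a small, brief deflection in both groups.

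Spread into neighbouring tissue or the third ventricle is also plausible, and vehicle does not control for BDNF acting elsewhere. But you are delivering only 1 or 10 fmol, which would be diluted considerably in cerebrospinal fluid, and a protein of this size moves slowly through tissue. To reverse the result, that escaped fraction would have to drive a stronger, opposing pressor response within 120 s, which seems unlikely. Any injections that your histology shows to have missed will provide a useful check on site specificity.

On your supposition, I would expect both BDNF groups to show a negative baseline-subtracted area under the curve, in mmHg·s, while vehicle stays near zero. Pressure should begin falling during or shortly after the injection and may start recovering within the window. The higher concentration need not give a larger fall, since both could be near the response plateau. I would book the rig as planned.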